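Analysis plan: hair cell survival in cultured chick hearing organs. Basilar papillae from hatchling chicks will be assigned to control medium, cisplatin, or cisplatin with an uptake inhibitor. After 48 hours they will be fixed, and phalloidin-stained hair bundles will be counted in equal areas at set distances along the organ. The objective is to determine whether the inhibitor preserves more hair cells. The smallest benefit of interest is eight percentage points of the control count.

Treating every bundle as an intact cell could misstate the inhibitor's benefit. In cochlear explants from newborn CD-1 mice, 5 μM cisplatin for 48 hours leaves somewhat less than a tenth of outer hair cells bearing a bundle without a detectable cell body. It is not settled whether chick tissue responds this way. If it does, and the remnants are unevenly spread among groups, they could create or conceal a difference of the size sought. The counting rule will therefore be chosen by a preliminary check.

1. A few papillae from each group, including the control and inhibitor groups, will be fixed and permeabilized.
2. Bundles will be labeled with 1:1000 TRITC phalloidin, bodies with a myosin VIIa antibody confirmed to work in chick, and nuclei with a DNA dye.
3. At matched positions, the scorer will focus from the surface down through the epithelium and record whether each bundle has an attached body.
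4. Where a healthy nucleus lies beneath a seemingly bodiless bundle and above the supporting cell layer, a second body marker will be tried before the cell is classed as lost.
5. For each group, the number of bundles without bodies will be divided by the total number of bundles examined.

The comparison of these fractions between groups governs the main analysis. The mouse figure will not be applied as a correction, since it comes from a different tissue and species.

If the fractions are similar, or small relative to the eight-point benefit, bundle counts will be used for relative comparisons. If neither condition holds, the first alternative will be to label both structures in all specimens and count only cells possessing both, with results reported under that description. In either case, one rule will be fixed before the main scoring begins and applied to equal, matched areas in every group.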